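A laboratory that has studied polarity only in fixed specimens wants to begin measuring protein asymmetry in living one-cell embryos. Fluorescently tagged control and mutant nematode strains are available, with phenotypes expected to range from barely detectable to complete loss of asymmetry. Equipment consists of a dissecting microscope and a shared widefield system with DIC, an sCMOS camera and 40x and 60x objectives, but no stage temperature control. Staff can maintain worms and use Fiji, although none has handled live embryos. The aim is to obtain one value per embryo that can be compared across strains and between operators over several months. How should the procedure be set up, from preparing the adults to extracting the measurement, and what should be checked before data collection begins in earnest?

I would film dissected embryos on agarose pads and measure one asymmetry index at nuclear envelope breakdown, which different operators can recognize reliably in DIC. Also capture pronuclear meeting when possible, but never pool stages, because weak gradients can fade during mitosis.

Keep worms well fed at 20°C, unless the alleles are temperature sensitive, and pick L4s the day before. With the microscope ready, cut two or three adults near the vulva in 5 µl of egg buffer on a number 1.5 coverslip, invert onto a fresh 2% agarose pad, and seal with petroleum jelly. Record the stage immediately in DIC. For every strain, accept only zygotes already at pronuclear migration or later when mounted, with envelopes intact. Dissect more worms rather than waiting for younger embryos, because compression while polarity is being established can make a weakly polarizing mutant variable even when controls tolerate it. If compression varies between operators, replace the pad with 20 µm spacer beads, keeping the same stage rule.

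At 60x, record midplane DIC and fluorescence every 15 to 30 seconds through cleavage. Start with 100 to 300 ms exposures at low illumination, avoid saturating the brightest strain, and then fix the settings. Log the temperature beside the slide, aiming for 20 to 22°C, and include controls every session.

In Fiji, outline the embryo in DIC and bisect its long axis. Define posterior by the sperm pronucleus (or, failing that, as opposite the polar bodies), never by the brighter end, which would turn noise into apparent asymmetry. Subtract background measured in untagged embryos and calculate (P − A)/(P + A) from the posterior and anterior means, so that zero means symmetry. Use the two halves, excluding pronuclei, for cytoplasmic proteins, or a five-pixel-wide line around each half for cortical ones. Put this in a macro and save the outlines.

Before collecting data, have each operator practice until at least nine of ten imaged controls divide normally and hatch overnight in a humid box. Failures usually mean crushing, drying or excess light, and unilluminated mounts will identify the last. Check illumination evenness with a fluorescent slide, repeating this each session. Your alleles may not be sensitive to compression, so plot a weak mutant's index against stage at mounting, and move the cutoff later for all strains if the earliest embryos are shifted or more scattered. Finally, have everyone score the same 20 movies blind, and image controls and a strong mutant on three days. Use that scatter to set sample sizes, expecting 15 to 20 embryos per strain, and more for subtle phenotypes.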